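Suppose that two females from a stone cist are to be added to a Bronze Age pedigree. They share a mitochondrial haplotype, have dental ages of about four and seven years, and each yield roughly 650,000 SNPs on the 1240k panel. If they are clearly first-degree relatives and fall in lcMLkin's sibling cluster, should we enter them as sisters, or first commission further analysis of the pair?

A relationship appears to hang on one estimated value, and such calls can be wrong without looking unusual. Indeed, lcMLkin's measure of unshared genome, k0, can run high enough to make parent and child resemble siblings despite good coverage. The reason is unknown. For two adult women, we would inspect shared segments and windowed mismatch rates before assigning generations.

That mistake, however, requires that one of the pair could have had a child. Both of these girls died well before puberty, so neither can be the other's mother, whatever the error in k0. Full sisterhood is the remaining first-degree relationship. Enter them as sisters in one generation, without further analysis.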